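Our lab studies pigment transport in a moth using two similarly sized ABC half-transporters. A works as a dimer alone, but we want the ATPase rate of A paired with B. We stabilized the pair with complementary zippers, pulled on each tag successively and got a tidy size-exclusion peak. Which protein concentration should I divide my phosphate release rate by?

Quantify each subunit separately in the assayed sample, using mass spectrometry with calibrated standards. Despite zippers and two pull-downs, that tidy peak could hide as much AA as AB. If those are the only species, an A:B molar ratio R gives an AB fraction of f = 2/(R + 1).

Divide your rate by total dimer concentration to get k_obs, then measure AA alone the same way. Provided they work independently, k_AB = [k_obs − (1 − f) × k_AA]/f. Until then, your number describes only the preparation and could overstate or understate AB activity.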